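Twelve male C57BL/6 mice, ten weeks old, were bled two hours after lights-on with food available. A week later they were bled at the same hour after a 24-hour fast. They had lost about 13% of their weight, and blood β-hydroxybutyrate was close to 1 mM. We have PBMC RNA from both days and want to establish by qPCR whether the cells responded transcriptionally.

Start with the signal. Product roughly doubles each cycle, so the starting amount is proportional to 2^(−Ct). Taking ΔCt = target Ct − mean reference Ct cancels RNA input. Taking ΔΔCt = fasted ΔCt − fed ΔCt compares each mouse with itself, making 2^(−ΔΔCt) its fold change.

That ratio tests the response only if fasting moves the chosen gene predictably in these cells, so gene choice matters most. Fasting offers two candidates. Released fatty acids activate PPARα, whose targets rise in human PBMCs. Yet this reasoning fails in mouse PBMCs at 24 hours, where Cpt1a and Slc25a20 show no clear rise and Plin2 declines. The cause is unknown.

The other candidate is falling insulin, which represses SREBP-1, and this does register in mouse PBMCs. Therefore, measure Srebf1, Insig1 and Scd1. Fewer transcripts mean later Ct values, a positive ΔΔCt and a fold change below one.

Because fed expression is the denominator, a low baseline weakens the fall, so judge all twelve mice together. Reports from different laboratories conflict, so confirm the directions in a few pairs first.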